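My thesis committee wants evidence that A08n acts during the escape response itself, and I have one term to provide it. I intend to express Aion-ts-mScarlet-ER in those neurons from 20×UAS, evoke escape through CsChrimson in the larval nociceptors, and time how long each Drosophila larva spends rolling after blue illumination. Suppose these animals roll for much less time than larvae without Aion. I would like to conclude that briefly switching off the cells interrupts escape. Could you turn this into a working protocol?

A shortfall like that arises in two ways: blue light silences the neurons, or the larvae were responding poorly already. The second happens when A08n carries trafficking-enhanced Aion at 20×UAS, which weakens nociceptive behaviour ahead of activation. Only one behavioural measure supports this, but your claim about timing depends on separating the two.

1. Switch to 5×UAS, which gives enough Aion for light-induced inhibition. Use pUAST-AttB to place the construct at attP2.
2. Grow the larvae, alongside controls missing only Aion, in the dark at 25 °C on yeast paste containing 5 mM all-trans-retinal. Work under dim red light.
3. Time evoked rolling in both groups before activating Aion. If the Aion group falls short here, weaker expression is the first remedy to try.
4. Start with 30 s of 460 nm light at 0.08 mW/cm², and time rolling again.
5. Reset at 595 nm and 7 mW/cm², then run a third trial.

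Separate the steps by 30 s of darkness and have the videos scored blind. Show your committee the 5×UAS larvae's rolling times before activation, after activation and after reset, next to the controls.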